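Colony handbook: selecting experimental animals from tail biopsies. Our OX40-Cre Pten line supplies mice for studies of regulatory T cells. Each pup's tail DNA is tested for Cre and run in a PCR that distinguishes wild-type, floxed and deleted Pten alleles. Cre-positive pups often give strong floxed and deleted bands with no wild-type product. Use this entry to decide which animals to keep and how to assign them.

A hasty reading would score these pups as germline-deleted and cull usable mice. Tail contains abundant epidermis, where OX40-Cre is widely active. Keratinocytes can supply the deleted band while dermis and cartilage supply the floxed one. This pattern is inferred, so verify it in our line.

1. Keep the pups, because the biopsy cannot settle inheritance.
2. Test sorted B cells, which should be unrecombined. An inherited deletion will appear there at about half of all copies.
3. Check Cre-negative littermates, since their deleted bands cannot come from their own Cre.
4. Pass one Cre copy through mothers, because male germline recombination is frequent.
5. Measure Pten deletion in sorted keratinocytes and T cells, as alleles vary in sensitivity. Meanwhile, record the mice as knockouts in both.
6. For skin or draining-node projects, assign them as marrow donors to irradiated, congenic, Cre-negative hosts, whose epidermis stays normal. Use Cre-positive donors with wild-type Pten as controls, and confirm chimerism after eight to twelve weeks.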